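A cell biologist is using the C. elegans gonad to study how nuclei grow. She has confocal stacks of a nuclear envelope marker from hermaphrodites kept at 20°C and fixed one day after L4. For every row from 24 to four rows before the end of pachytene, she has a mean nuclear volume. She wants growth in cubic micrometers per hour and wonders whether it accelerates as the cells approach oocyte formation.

Multiply the volume gained per row by the speed of nuclei in that same region. The reason follows from how a fixed gonad records time.

A nucleus moving at v rows per hour spends 1/v hours crossing a row. If it grows by g cubic micrometers per hour, it gains g/v during the crossing. Provided successive nuclei behave alike, the slope s of volume against rows traveled is therefore g/v, and so **g = s × v**. Adding up the crossings gives **elapsed hours = Σ(rows ÷ local v)**.

The conventional choice, v = 1, comes from nucleotide labeling, which averages movement from meiotic entry onward and conceals a later slowdown. Because v roughly halves along this path, perfectly steady growth would appear to double in rate.

To apply the correction, first number rows backward from where pachytene narrows to two nuclei. Then divide the path as follows.

| Rows before the end | Approximate v | Hours |
|---|---|---|
| 24 to 20 | 1.2 | 3.3 |
| 20 to 12 | 0.79 | 10.1 |
| 12 to 4 | 0.57 | 14.0 |

These 20 rows represent about 27 hours. Plot volume against cumulative hours, and claim acceleration only if that curve steepens. Since pachytene lengthens considerably in a day, use age-matched row counts from both ends of the interval when assigning stages to a nucleus's history.

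Finally, check v, because any error in it passes directly into g. The tabulated values have limited support from one genetic background. Photoconvert about three rows of histone H2B tagged with Dendra2 using 405 nm light, recover the animals, and image roughly 10 hours later. Divide the movement of the band's center by the interval. Work segment by segment, with five or more gonads per region and biological replicates. Always remeasure for males, older or sperm-depleted animals, other temperatures, or altered ovulation.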